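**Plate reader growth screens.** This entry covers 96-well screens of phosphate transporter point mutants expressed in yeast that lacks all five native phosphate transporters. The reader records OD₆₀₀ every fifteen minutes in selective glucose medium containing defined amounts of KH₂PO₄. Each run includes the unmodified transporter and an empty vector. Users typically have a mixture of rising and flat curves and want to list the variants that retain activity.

1. Pregrow with 1 mM glycerol-3-phosphate (G3P), which sustains this strain. Wash and starve of phosphorus for four hours to reduce carryover.
2. Run every phosphate level, including zero, with and without 1 mM G3P. Weak variants may stay flat when they must supply all the cell's phosphorus.
3. Compare with empty vector in identical medium, because G3P feeds both. Only a phosphate-dependent advantage suggests transport.
4. Read both series before listing a variant as inactive. Verify important calls by radiolabeled uptake, since few proteins have been tested this way.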